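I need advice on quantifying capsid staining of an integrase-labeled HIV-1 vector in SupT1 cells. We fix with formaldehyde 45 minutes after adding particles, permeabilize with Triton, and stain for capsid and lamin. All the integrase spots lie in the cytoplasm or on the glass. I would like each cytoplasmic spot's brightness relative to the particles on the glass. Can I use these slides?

Your slides are suitable. Capsid staining falls short when complexes have entered the nucleus and become coated with CPSF6, and in SupT1 that calls for PF74 before fixation plus methanol afterward. Your particles are all outside the nucleus, where antibodies already reach them, so keep your usual preparation. Define the spots in three dimensions from the integrase signal so that dim ones are included. Subtract background, then divide each spot's mean capsid intensity by the average for glass-bound particles on the same slide.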